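A rule fitted to one class of things treats that class's properties as universal, so its predictions elsewhere lean toward the original.

Dual-energy CT identifies materials by comparing their attenuation at two X-ray energies. Software designed for iodine adjusts this ratio for body size. Calcium's ratio changes less, so it gets overcorrected, and sequential abdominal scans underestimate its concentration.

In two-photon microscopy, many dyes bleach with at least the cube of laser power. The DNA stain DAPI, in fixed samples near 590 nm, follows the square at most, and nobody knows why. Applying the cube exaggerates the cost of imaging faster.

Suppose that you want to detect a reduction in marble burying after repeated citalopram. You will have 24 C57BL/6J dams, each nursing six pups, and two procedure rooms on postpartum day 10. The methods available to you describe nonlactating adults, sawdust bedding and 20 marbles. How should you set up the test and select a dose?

Match the parts before designing anything.

| | Source | New case | Overestimated |
|---|---|---|---|
| CT | Iodine | Calcium | Size correction |
| Microscopy | Other dyes | DAPI | Bleaching cost |
| Burying | Nonlactating mice | Dams with pups | Baseline count |

The size of the last error has to be learned from dams. Nonlactating mice often bury about ten marbles, whereas dams with pups bury about one, in either home or novel cages. Leaving the family together would conceal a working drug.

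Unlike the imaging problems, this one requires a change in the subject's surroundings. Keep the pups warm in the second room, where their calls cannot reach the dam. Give her 30 minutes alone on 5 cm of sawdust, then 20 minutes with the marbles, and verify that vehicle counts clear the floor.

Dose information must also come from dams. Limited evidence supports 5 mg/kg/day intraperitoneally for five days, which can almost eliminate burying during separation, although a pilot in nulliparous females could show nothing.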